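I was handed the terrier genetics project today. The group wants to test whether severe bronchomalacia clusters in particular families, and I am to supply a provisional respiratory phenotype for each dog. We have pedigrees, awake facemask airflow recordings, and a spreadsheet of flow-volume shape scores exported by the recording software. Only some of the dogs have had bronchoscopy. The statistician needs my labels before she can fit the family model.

If I use those shape scores, I could label affected dogs healthy and blur any family pattern. Severe collapse can produce quick emptying and then a prolonged dribble of air, which barely registers along a volume axis. I need flow-time and volume-time plots instead.

For each breath, I will calculate the share of expiration remaining once flow drops below 25% of its peak, counting through to sustained inspiration. I will tentatively flag medians above 0.14, after excluding leaks and pauses. That cutoff has little validation, so I will check it against blinded bronchoscopy grades and treat unflagged dogs as unconfirmed.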